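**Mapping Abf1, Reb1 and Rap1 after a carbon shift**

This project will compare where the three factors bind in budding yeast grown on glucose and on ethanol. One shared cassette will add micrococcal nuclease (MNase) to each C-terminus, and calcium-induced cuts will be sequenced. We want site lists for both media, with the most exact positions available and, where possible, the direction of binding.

1. **Build the cassette with the 33-residue linker.** It comprises eight vector-encoded residues, then 3×FLAG with a few joining residues. Removing FLAG looks like a route to finer positions, but Abf1 and Reb1 cut essentially as before, and Rap1 cuts only with the long version.
2. **Digest permeabilized cells for about 30 seconds in 2 mM calcium at 30°C.** Peaks at this time are reproducible and motif-rich. Poor-motif peaks arising later need independent support.
3. **Include free nuclear MNase in each medium.** Scale all counts by genome size over mapped fragments, then subtract the matching control to account for background cutting.
4. **Average ends per base over 100 bp around strong motifs (p < 0.001), aligned by strand.** Mixing strands would hide asymmetry.
5. **Infer direction only from one-sided cuts.** Expect these for Reb1. The two-sided patterns of Abf1 and Rap1 do not mean that they bind without orientation.
6. **Stock only the long-linker cassette for this project.** It serves all three factors, so use it for every strain.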